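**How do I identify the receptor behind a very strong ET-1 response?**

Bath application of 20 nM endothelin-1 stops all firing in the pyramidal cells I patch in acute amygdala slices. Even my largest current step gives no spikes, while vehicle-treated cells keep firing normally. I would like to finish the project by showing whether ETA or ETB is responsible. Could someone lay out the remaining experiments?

**Best answer:** First repeat the experiment with a hundredth of that concentration or less. ET-1 constricts the vessels that survive in slices. At 1 nM and beyond, recordings deteriorate and action potentials vanish, probably through tissue movement. Your result could reflect that disturbance or injury, although cell death has not been demonstrated.

Your vehicle control misses this because it doesn't constrict vessels. Rescue by a blocker would be equally ambiguous, because vessels have endothelin receptors too.

1. Serially dilute your stock to 100 nM. For each 50 mL of bath solution, use 25 µL for 50 pM, 50 µL for 100 pM, or 100 µL for 200 pM.
2. Give each dose its own fresh slice. Photograph a large vessel beside the recording site before and throughout wash-in. Any narrowing or tissue displacement means you must go lower.
3. Select the highest dose at which vessels stay unchanged and series resistance stays within 15% of its starting value for 30 minutes. This is the decisive step, and it will probably put you near 200 pM. Stay there even if the response looks unimpressive.
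4. Deliver 500 ms steps from 0 to 500 pA, and compare firing frequency and threshold current with vehicle recordings of equal duration. In the basolateral amygdala, expect fewer spikes and a higher threshold current. Cells should still fire when driven hard enough.
5. Test receptors at that same dose. ETB is the leading candidate in this region, so try ETB knockdown or 2 nM BQ-788, with 1 nM BQ-123 to probe ETA. Run each blocker alone as well, because BQ-788 can raise firing by itself and make simple offsetting look like blockade.

These boundaries have only modest support, and the interval from 200 pM to 1 nM is uncharacterized. Don't skip the imaging or assume that 500 pM is safe.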